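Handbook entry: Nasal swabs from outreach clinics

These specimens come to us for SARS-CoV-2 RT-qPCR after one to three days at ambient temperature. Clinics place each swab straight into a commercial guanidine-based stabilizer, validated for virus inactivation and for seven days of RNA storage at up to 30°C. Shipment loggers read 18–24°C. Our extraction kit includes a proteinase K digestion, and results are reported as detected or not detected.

When swabs travel in water or Hanks-based medium, nasal RNases stay active and the tubes arrive infectious. That is the occasion for collecting into water preloaded with 0.4 mg/mL proteinase K and heating before opening. Here, the stabilizer denatures RNases and inactivates virus from collection onward, so the ordinary procedure applies.

1. Check the collection date, liquid level and logger. The stabilizer's validation applies only within its stated conditions.
2. Open tubes under the usual specimen precautions. Keep bleach away from the liquid and its waste, because guanidine reagents can react with it to release toxic gas.
3. Add proteinase K at the bench when the kit directs. Its job here is to digest protein for extraction, and the RNA has already been protected on the road.
4. Complete the purification, including every wash. Guanidine inhibits amplification, so these samples cannot be loaded directly.
5. Run RT-qPCR with positive, negative and internal controls to reveal reagent failure, contamination or inhibition. If they pass, report as normal, with no allowance for transit time.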